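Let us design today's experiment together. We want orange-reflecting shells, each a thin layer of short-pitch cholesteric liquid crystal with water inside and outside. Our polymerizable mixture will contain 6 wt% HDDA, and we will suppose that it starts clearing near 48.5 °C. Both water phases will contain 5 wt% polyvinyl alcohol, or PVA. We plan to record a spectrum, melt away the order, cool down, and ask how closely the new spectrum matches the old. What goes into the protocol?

The biggest decision comes when you pick up the PVA bottle. Most of you would take the familiar 87–89% hydrolyzed grade. It makes good shells, and they survive heating. Then, within seconds of cooling from isotropic back to cholesteric, they burst. With 98% or 99+% hydrolyzed PVA, they stay intact. That is how 6OCB-1-ene/RM257/S5011 shells with HDDA behave at our polymer concentration, and it is what we should plan for. Buying longer chains is no substitute, because the outcome follows hydrolysis at both low and high molar mass.

Why? Perhaps leftover acetate groups enter the isotropic layer and are expelled when it orders, exposing parts of the surface. Elastic stress from changing anchoring is another candidate. Our choice of bottle is the same in both cases.

So begin by dissolving highly hydrolyzed PVA in hot water at 5 wt%. You can use the 98% grade at 13–23 kg/mol or the 99+% grade at 85–124 kg/mol. Put it in both aqueous phases. Measure the clearing range of your actual mixture, since that sets the temperatures. Make the shells while the material is cholesteric, warming if necessary to about ten degrees below clearing, which for us means around 38 °C. Leave them at the production temperature for about twelve hours, then take your first spectrum at 25 °C.

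You should know what you will see during the run. The focal conic domains that ordinarily appear near clearing will be largely or entirely missing. If those were our subject, we would keep the familiar grade and stay below clearing. After cooling, the color will be back, but the texture will be irregular.

Now set the stage to climb at 5 °C/min to 43 °C, at 1 °C/min to 45 °C, and at 0.3 °C/min to 50 °C. With the shells fully isotropic, descend at 3 °C/min to 25 °C and take your second spectrum from the same shells.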